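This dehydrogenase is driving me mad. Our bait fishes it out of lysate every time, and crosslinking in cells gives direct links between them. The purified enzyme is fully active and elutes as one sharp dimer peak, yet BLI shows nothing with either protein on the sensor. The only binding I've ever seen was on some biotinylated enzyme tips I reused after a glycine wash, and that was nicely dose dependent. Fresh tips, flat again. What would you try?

Your bait probably binds a monomer that the acid wash created. Cells may contain free subunits, while your purified dimer buries the site whichever protein is on the sensor. Alternatively, acid may have stripped a bound cofactor, partly unfolded the enzyme, or simply made it sticky.

1. Reproduce it deliberately. Load fresh tips, give half the same glycine wash, re-equilibrate and titrate the bait. Include acid-washed empty tips, an unrelated acid-washed protein and an unrelated analyte, since nonspecific binding can also be dose dependent.

2. Test for subunit loss. Biotinylate sparingly and load lightly so that most dimers are tethered through only one subunit. The loading signal should then roughly halve after washing. A smaller drop suggests incomplete dissociation or double tethering. Try 30 to 60 seconds of 10 mM glycine, stepping from pH 3 towards 2, and use the mildest pulse that works. Then incubate washed tips with unlabelled enzyme. Recovered mass with loss of bait binding would support a site hidden by dimerisation, although a negative result is inconclusive.

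3. Add the appropriate NAD(H) or NADP(H) at 0.1 to 1 mM. If binding disappears, test gently prepared apoenzyme.

4. Confirm without acid. Make a dimer interface mutant, check that it is monomeric by SEC, and repeat the BLI. Try more than one, since a mutation could also destroy the bait's site. Map your crosslinks onto the structure too, as sites near the interface would support this explanation.

If the controls bind equally well, treat the tip result as an artefact. I would then purify the enzyme from your cells and examine the pulldown by mass spectrometry for a missing modification or third partner.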